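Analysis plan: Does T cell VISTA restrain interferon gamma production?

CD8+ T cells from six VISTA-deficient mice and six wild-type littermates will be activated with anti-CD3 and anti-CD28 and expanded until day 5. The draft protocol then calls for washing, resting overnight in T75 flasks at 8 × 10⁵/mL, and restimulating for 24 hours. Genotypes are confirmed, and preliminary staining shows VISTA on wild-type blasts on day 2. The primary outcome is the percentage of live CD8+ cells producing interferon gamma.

Protocol amendment. The flask rest will be replaced. Although activation permits sustained VISTA expression, seeding below around 3 × 10⁶/mL causes surface loss by the next day, while dense cells remain positive for at least 72 hours. The draft could therefore compare two groups that both lack surface VISTA.

Calibration. Because the threshold has not been independently established, wild-type blasts will first be plated at 0.5, 1, 2, 3 and 5 × 10⁶/mL in our assay plates. VISTA and viability will be measured before plating, after 24 hours and at the planned endpoint, with knockout cells defining background. We will adopt the lowest density preserving both.

Culture. Every wash and split will end with a live count and resuspension at that density for both genotypes. Volume equals count divided by target concentration, giving 3 mL for nine million cells at 3 × 10⁶/mL. We will use 200 µL per flat-bottom well in 96-well plates. Any larger vessel must also match cells per area, calculated as concentration times volume over growth area, or about 2 × 10⁶/cm² at that target, because the role of cell contact is unresolved. Medium color and viability will guide partial exchanges at fixed volume. These volume, area and feeding choices are working assumptions.

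Assay. Restimulation will take place at the same density. Any unavoidable dilution will come last and be kept short, as a few hours may reduce expression. Parallel wells will be stained for VISTA when restimulation begins and ends.

Analysis. Each mouse will contribute one averaged value, and we will report the genotype difference with a Welch 95% confidence interval, alongside densities and VISTA staining. A null result will count as evidence about VISTA function only if wild-type cells stained clearly above knockout cells at both checks. Otherwise, the run will be reported as uninformative and repeated.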